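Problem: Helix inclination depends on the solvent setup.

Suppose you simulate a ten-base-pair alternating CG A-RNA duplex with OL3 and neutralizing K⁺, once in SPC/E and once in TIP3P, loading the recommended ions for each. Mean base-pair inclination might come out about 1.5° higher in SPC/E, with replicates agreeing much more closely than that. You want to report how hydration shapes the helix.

Much of this gap comes from the ion parameters, which changed along with the water. Add two runs, SPC/E with TIP3P's ions and TIP3P with SPC/E's ions, keeping box size and ion numbers identical across all four. Within each water, subtract the inclination with TIP3P's ions from that with SPC/E's ions. Average these two differences to get the ion effect, and subtract it from the original gap to get the water effect. Credit whichever component the inclination follows, and report both if the result is intermediate or the swaps disagree beyond noise.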